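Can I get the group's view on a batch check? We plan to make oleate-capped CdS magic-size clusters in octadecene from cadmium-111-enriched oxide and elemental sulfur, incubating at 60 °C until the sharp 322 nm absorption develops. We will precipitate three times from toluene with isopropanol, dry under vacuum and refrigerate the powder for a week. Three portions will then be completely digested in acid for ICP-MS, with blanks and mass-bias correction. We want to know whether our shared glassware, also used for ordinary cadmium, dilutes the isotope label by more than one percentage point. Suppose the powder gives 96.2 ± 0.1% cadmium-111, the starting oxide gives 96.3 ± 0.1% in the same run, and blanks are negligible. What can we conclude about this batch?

The powder is 0.1 percentage point below the oxide, and combining the two uncertainties as independent standard errors gives about 0.14 point on that difference. A rough 95% upper limit on the dilution is therefore 0.4 point. Ordinary cadmium is about 12.8% cadmium-111, so a full one-point drop would need about 1.2% of the cadmium in your powder to have come from the glassware. On its face, the batch passes comfortably.

For that reading to be wrong, something would have to conceal a real drop. The most plausible route is that the reference oxide picked up ordinary cadmium too, so that both numbers fell together. But it would need nearly the same proportional contamination without going through the synthesis, and your negligible blanks argue against the digestion supplying it. I think that is unlikely, provided the reference came straight from the stock container.

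The clusters themselves might change during precipitation, drying or a week in the refrigerator. They could rearrange or grow, though results on this differ between labs, or exchange cadmium with leftover oleate complexes. That would matter for a claim about structure, but complete digestion counts the cadmium whatever form it has taken. Purification cannot appreciably separate the isotopes, and foreign cadmium that was washed away is no longer diluting your product.

Instrumental bias is also a poor candidate, since you correct for it and compare nearly identical isotope compositions in the same run. Spectral interferences would have to produce a sizable error in just the right direction, and in just one of the materials. Patchy contamination is unlikely after repeated dissolution and precipitation, and agreement among three portions would count further against it.

I would accept this batch as meeting your criterion, with no further testing. It shows no detectable dilution of the label, and any loss is probably below about 0.4 percentage point, well inside your limit of one. I am very confident of that for the bulk cadmium in this powder on the numbers you give. The conclusion does not extend to whether the clusters survived storage intact, or to how clean the shared glassware will be next time.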